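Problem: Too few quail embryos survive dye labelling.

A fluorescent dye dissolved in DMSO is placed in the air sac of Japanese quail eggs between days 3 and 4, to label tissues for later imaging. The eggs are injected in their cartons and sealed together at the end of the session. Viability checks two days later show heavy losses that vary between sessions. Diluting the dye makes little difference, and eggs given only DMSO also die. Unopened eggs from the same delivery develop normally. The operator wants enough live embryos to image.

Suspect the wait in the carton. In early chicken embryos, remaining blunt end up for even minutes after a DMSO dose reportedly increases deaths. The probable cause is that the embryo floats immediately below the air sac, where solvent is most concentrated. Diluting the dye in more DMSO leaves that exposure unchanged. The evidence is informal, and its application to quail is an inference.

To correct the handling, stop sealing in batches. Set out molten wax, labels and a rack that supports eggs sideways. Disinfect and open one egg, deposit the dose without breaking the inner membrane, seal it and lay it flat within seconds. Move on only once it is down, and keep it horizontal during subsequent incubation.

To verify the change, compare the survival of solvent-only eggs handled this way with that of unopened eggs. If losses persist, recheck standing time and membrane injury, then inject less. The 20 µl used for chickens needs scaling down for these much smaller eggs. Examine tissue fluorescence too, since survival does not show that the dye arrived.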